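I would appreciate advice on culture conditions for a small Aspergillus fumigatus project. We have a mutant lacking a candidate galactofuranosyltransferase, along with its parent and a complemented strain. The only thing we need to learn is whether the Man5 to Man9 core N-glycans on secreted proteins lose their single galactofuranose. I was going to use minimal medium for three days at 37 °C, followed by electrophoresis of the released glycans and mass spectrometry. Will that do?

Use minimal medium as planned. A medium conceals a deletion's effect when the parent does not make the relevant glycan in it. That happens with Och1-dependent glycans, for which you would add Sabouraud cultures and a constitutive expression control. Your targets are the galactofuranose-bearing cores, which are the parent's main peaks in minimal medium, so there is a clear signal to lose.

Run the strains with a medium blank and core standards. Look for a shift to unsubstituted cores that complementation reverses, and check the loss of one hexose by mass spectrometry.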